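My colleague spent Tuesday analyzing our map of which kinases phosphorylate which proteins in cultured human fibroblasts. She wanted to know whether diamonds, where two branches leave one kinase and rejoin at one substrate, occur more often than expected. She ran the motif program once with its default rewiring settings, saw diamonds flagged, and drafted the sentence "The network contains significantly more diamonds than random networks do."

On review, diamonds are only a candidate motif. Successively rewired networks can be so alike that significance changes drastically on repetition, even with thousands of samples. She should obtain four or more separately seeded runs and check that their histograms, means, spreads and verdicts agree. Failing that, she should increase the rewiring before and between samples, and report any lasting disagreement as unresolved.

Her word "more" also needs checking. If the default statistic is concentration, it supports only "a larger share of subgraphs." The count could even be depleted, and needs its own test.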